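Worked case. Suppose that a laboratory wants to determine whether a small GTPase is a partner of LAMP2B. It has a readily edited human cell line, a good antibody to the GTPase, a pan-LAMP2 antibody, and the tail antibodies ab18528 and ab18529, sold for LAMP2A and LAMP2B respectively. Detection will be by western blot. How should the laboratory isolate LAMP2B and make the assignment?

The task requires separating one protein from variants that are nearly identical to it. A pulldown reports the partners of everything captured, so imperfect separation transfers interactions from one variant to another.

The tempting choice is ab18529 alone. However, it also precipitates substantial LAMP2A, probably because the tails resemble each other. LAMP2A associates with CD63 and Alix, and if it carries the GTPase too, a weak band would be wrongly awarded to LAMP2B.

Begin by finding out what is captured. Lyse in 0.5% NP-40, give equal portions to the three LAMP2 antibodies and matched IgG, and wash in 0.15% NP-40. Blot each eluate with both tail antibodies, and for CD63, Alix and the GTPase. LAMP2A in the ab18529 lane marks that pulldown as mixed.

In that event, target exon 9A to remove LAMP2A alone, confirm that LAMP2B and the GTPase are still expressed, and precipitate again. This follow-up is reasoned rather than validated, but a LAMP2B partner should pass two tests. It should be recovered from cells without LAMP2A, and not from cells without LAMP2B.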